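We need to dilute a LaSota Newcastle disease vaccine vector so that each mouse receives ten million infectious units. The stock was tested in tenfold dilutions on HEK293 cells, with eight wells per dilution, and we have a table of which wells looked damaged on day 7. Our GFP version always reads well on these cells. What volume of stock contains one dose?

Dose volume is dose divided by titer, so begin with how the titer arises. A well counts as positive only if virus infects it and the damage is visible.

Each dilution's positive fraction moves the estimated 50% endpoint along by that fraction of a step. Summing gives log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Here x is the log10 reciprocal of the last fully positive dilution, d is the log10 step, S totals the positive fractions from that dilution onward, inclusive, and V is the inoculum in mL.

One overlooked well therefore subtracts 0.125 log10. Eight would make you give ten times the intended dose. HEK293 invites such misses because a vaccine construct may only round isolated cells, even when its GFP counterpart reads clearly.

Retitrate on adherent Vero in serum-free VP-SFM with glutamine and 1 µg/mL TPCK-trypsin. On days 4 and 7, score aggregates or monolayer disruption absent from trypsin-matched mocks, then divide your dose by the final titer. Evidence across constructs is limited, so measure your own gap with parallel plates.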